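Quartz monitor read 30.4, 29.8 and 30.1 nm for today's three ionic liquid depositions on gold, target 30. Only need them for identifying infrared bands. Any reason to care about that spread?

No, that spread is fine. All three are within about 1.3% of your target, which is smaller than the usual uncertainty in a quartz monitor's tooling factor and density setting. Thickness differences that small will change band intensities by only about 2% between samples and won't affect your assignments, so go ahead and measure all three.

Around 30 nm on gold should give plenty of signal in grazing-incidence reflection. I'd use about 80 degrees, p-polarized light if you have a polarizer, 4 cm⁻¹ resolution and a few hundred scans, with clean gold from the same batch as the background. Let the purge settle first, since water vapor lines can obscure the weaker cation bands.

When you assign the bands, compare against an ATR spectrum of the bulk liquid, but don't expect an exact match. Reflection on gold picks out vibrations with a dipole change perpendicular to the surface, so relative intensities can differ, and strong anion bands often appear at somewhat higher wavenumber. Both are normal optical effects and don't mean the liquid decomposed during evaporation.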